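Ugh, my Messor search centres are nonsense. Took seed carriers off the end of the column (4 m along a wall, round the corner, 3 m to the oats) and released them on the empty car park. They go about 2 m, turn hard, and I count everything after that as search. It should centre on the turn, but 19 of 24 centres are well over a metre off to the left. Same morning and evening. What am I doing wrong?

My best bet is that you're starting the search too early. Their usual trip home is 3 m, a corner, then 4 m along the wall. The hard turn at 2 m could be that corner, reproduced on the car park, in which case you're averaging a second directed leg into the search and dragging the centre sideways. Some column foragers switch legs without pheromone or familiar views, probably by path integration, and they tend to turn early, so judge by bearing rather than distance. Is the real corner a left turn for an ant going home? If so, you may have a result, though it needs testing in your species.

1. Replot the 24 paths, aligned on the hard turn with the first leg pointing up. Look for a fairly straight stretch to the left before looping begins. Run a Rayleigh test on compass headings from that turn to the next, and if they cluster, see whether the mean's 95% confidence interval includes the wall's homeward bearing. If the stretch is directed, score it separately, start the search where headings scatter or looping begins, and recalculate centres as median positions over equal path lengths.
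2. Check for a pull from the car park, the next likeliest cause. Agreement between morning and evening argues against the sun, but leaves slope, prevailing wind or a building that resembles their wall. Release ten ants somewhere with a different skyline and slope. A site effect should change with the surroundings.
3. Compare the paths with the direct bearing from oats to nest, which is a 5 m diagonal if the corner is square. Ordinary path integration predicts setting off along it, about 53 degrees from the first homeward leg. Ants that start along the trail bearing and then veer towards the imaginary nest could be switching to that vector, so check whether the second leg aims there or parallels the wall. Recalculate the nest bearing from each ant's turning point and compare it with her heading in a paired circular test. For a turn at 2 m the predictions are only 14 degrees apart, so you may need more ants.

The most telling follow-up is to lead columns along boards, one with the corner mirrored and one straight, and test 15 to 20 ants from each, ideally from several colonies. If route shape is responsible, the offset should flip with the mirror and vanish with the straight route. If it stays left across routes and sites, report it as a turning bias. Either way, keep turn position and search centre as separate measures, because they needn't coincide.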